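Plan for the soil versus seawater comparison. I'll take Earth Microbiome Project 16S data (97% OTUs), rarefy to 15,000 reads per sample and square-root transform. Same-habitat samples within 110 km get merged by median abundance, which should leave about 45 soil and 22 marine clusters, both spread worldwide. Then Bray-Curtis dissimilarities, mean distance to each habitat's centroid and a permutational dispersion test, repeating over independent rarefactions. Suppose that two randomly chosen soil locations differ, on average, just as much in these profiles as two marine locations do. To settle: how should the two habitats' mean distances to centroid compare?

The two mean distances should be about equal. Distance to centroid and dissimilarity between pairs describe the same spread: the mean squared distance to the centroid is about half the mean squared pairwise dissimilarity. If pairs average 0.8 in both habitats, for example, both centroid distances should be roughly 0.56.

The unequal numbers of clusters could upset this, because a centroid fitted to a small group sits closer to its own members, making that group look less variable. The shrinkage is roughly the square root of (n − 1)/n, which is 0.989 for 45 soil clusters and 0.977 for 22 marine clusters. That favours soil by about 1%, or less than 0.01 in the example. It would become substantial with only a handful of marine clusters, but here it is slight, and the standard small-sample adjustment removes it. Soil's greater richness adds no further gap, since the assumed equality already applies to the profiles being analysed.

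Repeated rarefactions should move the estimates only a little. They reuse the same locations, so they show how stable the result is to read sampling without adding replicates.

The straightforward expectation holds. Soil and seawater should have approximately the same mean distance to their own centroids, however far apart those centroids lie, and the dispersion test should usually find no significant difference.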